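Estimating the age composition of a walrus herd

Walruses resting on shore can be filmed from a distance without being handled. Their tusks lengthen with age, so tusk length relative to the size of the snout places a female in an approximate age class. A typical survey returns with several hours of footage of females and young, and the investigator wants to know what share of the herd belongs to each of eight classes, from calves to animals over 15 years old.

The result depends heavily on which frame you measure. A tusk tilted out of the image plane appears at its true length times the cosine of the tilt. At 25 degrees, a ratio of 1.00 reads as 0.91. Such tilt is hard to see in an isolated picture, so measuring one convincing still per animal skews ages young.

1. Select animals randomly across the whole herd, because dependent young gather near the water.
2. Review about 40 seconds of footage on either side of the selection frame, even if that frame looks good. Keep the view with the tusk most nearly perpendicular to the line of sight.
3. Divide tusk length by snout width in frontal views, or by snout depth in side views. Classify calves and yearlings by body size, and older females by these lower limits.

| Age in years | Width ratio | Depth ratio |
|---|---|---|
| 2 | 0.10 | 0.09 |
| 3 | 0.27 | 0.36 |
| 4–5 | 0.45 | 0.66 |
| 6–9 | 0.65 | 1.05 |
| 10–15 | 0.94 | 1.59 |
| Over 15 | 1.27 | 2.13 |

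4. Assign unmeasurable animals by eye to 0–2, 3–5 or 6+ years where possible. Discarding them underrepresents the youngest.
5. Score a subsample on both the first acceptable frame and the best one. For each initial class, report the proportion changed and the mean signed change with a bootstrap interval. Pool unstable classes.

Expect frame comparison to alter roughly a third of fine assignments, but only about one in twenty broad ones. These figures rest on little evidence, so rely on step 5 and do not use them as corrections. If only single stills exist, emphasize the three broad classes and report the probable downward bias. Even ideal views leave considerable natural overlap between ages 4–5 and 6–9.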